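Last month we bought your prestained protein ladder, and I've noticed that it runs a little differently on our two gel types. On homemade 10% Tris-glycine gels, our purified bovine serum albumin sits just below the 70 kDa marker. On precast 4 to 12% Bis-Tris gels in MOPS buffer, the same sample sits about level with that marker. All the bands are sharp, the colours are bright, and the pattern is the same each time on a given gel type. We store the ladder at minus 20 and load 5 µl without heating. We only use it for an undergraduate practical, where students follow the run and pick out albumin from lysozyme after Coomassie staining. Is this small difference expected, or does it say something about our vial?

This small difference is expected, and nothing you describe suggests a problem with your vial. Prestained proteins carry bound dye, which affects how they migrate, and the size of that effect depends on the pH and buffer system of the gel. The same marker band therefore has a slightly different apparent molecular weight in Tris-glycine than in Bis-Tris with MOPS, often by several kDa in this range. Albumin is about 66 kDa, so both positions are reasonable.

Sharp, bright bands and a reproducible pattern are the signs of a healthy ladder. A deteriorating one would show fading, smearing or missing bands. Carry on storing it at minus 20 °C and loading 5 µl without heating, letting it thaw fully and mixing gently first so that any precipitated SDS redissolves.

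For the practical, either gel will do, since lysozyme is only about 14 kDa and cannot be mistaken for albumin. A few things will make it easier for the students:

1. Give them the band chart for the gel and buffer they are using, or a labelled photograph of one of your own gels, and describe albumin as running "near the 70 kDa marker".
2. Stop the 10% gels while the dye front is still about a centimetre from the bottom, because lysozyme runs at or close to the front and is easily lost. A 12 or 15% gel will resolve it better if you want a distinct band.
3. If you ever ask them to calculate sizes from a standard curve, use an unstained ladder, which gives more accurate values and will show up with the Coomassie stain.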